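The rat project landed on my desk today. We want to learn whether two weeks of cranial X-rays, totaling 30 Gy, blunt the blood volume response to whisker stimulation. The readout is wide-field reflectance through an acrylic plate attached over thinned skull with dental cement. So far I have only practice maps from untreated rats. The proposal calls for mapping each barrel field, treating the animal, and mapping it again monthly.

A weaker, broader response would look like vascular injury, but I could also get one from a hazy plate. X-rays can degrade an installed acrylic and cement window. Because that would happen only after treatment and only in treated rats, neither the first map nor a sham would account for it.

I will therefore keep the plates off until dosing ends and drop the pretreatment map. Age-matched rats will be randomized to irradiation or anesthesia alone. Both groups will have surgery once skin and weight permit, perhaps one to two weeks after the last fraction, although that timing is a guess. After recovery and habituation, I will compare the groups at about four, eight, and twelve weeks, with equally old implants. Every visit will include raw reflectance and vessel sharpness at unchanged lamp and camera settings.

This concern comes from limited experience in mice, and I do not know its size in rats. To justify paired maps, I would first need to show that exposed and unexposed implants stay equally clear on living rats for all twelve weeks.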